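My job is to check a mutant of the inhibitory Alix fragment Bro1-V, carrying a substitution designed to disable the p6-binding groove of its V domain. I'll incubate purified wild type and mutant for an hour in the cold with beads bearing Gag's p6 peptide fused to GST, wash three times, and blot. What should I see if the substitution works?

This is a two-domain protein judged by a single band, and such a band can outlast the loss of one contact. With full-length Gag, Bro1-V I212D stays bound through p6 despite losing nucleocapsid binding, so its failure to inhibit release gets wrongly assigned to CHMP4 alone.

That concealment needs a second site on the target, though. My beads offer only p6, and there is no nucleocapsid for Bro1 to hold. The band therefore reports on the very contact I'm asking about.

I expect a clear wild-type band and little or no mutant. I'll run the pull-down as planned, with equal inputs and the usual GST-only beads, and read it at face value.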